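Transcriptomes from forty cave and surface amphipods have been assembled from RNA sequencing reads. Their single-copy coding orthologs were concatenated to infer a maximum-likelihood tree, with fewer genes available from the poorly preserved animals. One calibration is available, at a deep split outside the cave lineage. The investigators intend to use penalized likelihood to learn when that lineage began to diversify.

Date several differently processed matrices and report the range of ages. The reason follows from how transcripts become branch lengths.

A node's depth, in substitutions per site, is approximately rate times age. For the cave crown, d ≈ rt, and for the calibrated split, D ≈ rT. Dividing gives t ≈ Td/D. Penalized likelihood lets rates vary, but this dependence roughly survives.

Both depths are measured after assembly, alignment and filtering. If those steps multiply d by a and D by b, the estimated age becomes t × a/b. Equal distortions cancel. However, misaligned outgroups mainly affect b, while fragmentary cave transcripts can affect a disproportionately. Neither needs to change the branching order. Every bootstrap replicate inherits approximately the same a/b, so their interval omits it.

To reveal this factor, vary what produces it. Use a codon-aware and a standard aligner, each followed by three cutoffs for orthologs per animal, retaining the taxa that define both nodes. Hold T constant while re-estimating lengths, cross-validating smoothing and dating replicates. Typical values of a/b are not established, so no borrowed correction can replace these runs.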